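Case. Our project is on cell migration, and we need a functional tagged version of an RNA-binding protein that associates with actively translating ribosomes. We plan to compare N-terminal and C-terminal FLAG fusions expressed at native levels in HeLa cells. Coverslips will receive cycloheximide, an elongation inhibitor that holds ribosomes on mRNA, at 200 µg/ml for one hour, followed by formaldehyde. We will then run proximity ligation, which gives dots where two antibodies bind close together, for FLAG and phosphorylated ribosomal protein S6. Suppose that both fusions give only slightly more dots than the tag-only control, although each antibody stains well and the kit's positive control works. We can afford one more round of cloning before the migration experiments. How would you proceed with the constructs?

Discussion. Before spending the cloning round, consider what would make both fusions look equally poor. Each tag could disrupt binding, but that requires both ends of the protein to be intolerant of a small peptide, which is possible without being the likeliest explanation. Failed reagents or absent protein fit badly with good staining and a working kit control. The epitopes could be too far apart on a large ribosome, although changing a linker would be a blind attempt to fix that.

Both constructs also share an hour of concentrated cycloheximide. Loss of the phosphorylated S6 epitope seems unlikely, because it stains well and, as I understand that pathway, cycloheximide tends to increase its phosphorylation. The more serious issue is that holding ribosomes on mRNA does not necessarily hold your protein on ribosomes. You describe it as associating with actively translating ones, and these will have been stalled for an hour in living cells. If its recruitment depends on ongoing elongation or a passing ribosomal state, it has ample time to leave before the formaldehyde arrives. Two perfectly functional fusions would then give exactly your result, and so would any replacements. The kit control cannot detect this problem.

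I do not know that your protein behaves this way, since some factors are retained on stalled ribosomes. It is nevertheless a substantial risk, and it costs only coverslips to test. Formaldehyde can capture the association without the drug.

I would keep both constructs and repeat the proximity ligation on cells fixed directly from growth medium, alongside the cycloheximide treatment, with the tag-only control in both conditions. If dots rise clearly above control without the drug, the pretreatment was hiding the association, and you can take the stronger fusion forward. If both stay weak, the assay still has not shown that the tags are harmful, so let rescue of a depletion phenotype decide whether they function. I am confident that the present result does not justify recloning, so save that round unless both fusions fail to rescue.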